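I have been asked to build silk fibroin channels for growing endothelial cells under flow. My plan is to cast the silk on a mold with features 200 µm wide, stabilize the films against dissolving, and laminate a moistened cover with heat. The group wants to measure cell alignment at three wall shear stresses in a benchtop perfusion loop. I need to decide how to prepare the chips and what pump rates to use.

Each shear value will come from a pump rate and a channel depth. For a wide, shallow channel, τ = 6μQ/(wh²), where μ is viscosity, Q is flow rate, w is width and h is depth. If I enter the mold depth and the real channel is half as deep, my cells get about four times the shear I report. I therefore need the depth after lamination.

I have a reason to look. In poly(vinyl acetate) with 15% cellulose nanocrystals, cast channels 100 µm wide retain only a quarter to half of their depth after soaking and thermal bonding. Pressing the dried film on its mold at 90 °C for one hour keeps their shape, even though unpressed channels look deeper when peeled. I cannot assume that either result holds for silk, so I will run this check.

1. I will cast and dry a film with channels at my intended 200 µm width.
2. I will press half of it, still on its mold, between PTFE sheets. An hour at 90 °C under light pressure is only a starting guess for fibroin.
3. I will demold both halves, stabilize them alike, and record their depths before moistening them for lamination.
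4. I will wet and laminate them identically, using the procedure intended for the real chips.
5. I will cut three cross-sections from each half and compare them with that half's earlier depth.

Comparing each half with itself matters because the two may start at different depths. I will also measure sections equilibrated in medium, since that is the geometry the cells will meet.

These are bench chips, so I can omit pressing if the unpressed half keeps its depth. If only the pressed half does, I will press every film. If both sag, I will narrow the pressed channels and check again. Then I will set the pumps from Q = τwh²/(6μ), using the measured dimensions.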